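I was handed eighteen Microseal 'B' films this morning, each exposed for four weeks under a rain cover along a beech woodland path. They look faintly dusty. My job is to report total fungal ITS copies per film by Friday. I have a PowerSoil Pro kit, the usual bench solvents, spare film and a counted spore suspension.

My first instinct is to soak the dust off with acetone, dry it down and extract that. But I could lose the whole qPCR signal that way, and ethanol is no safer. The film itself has to be bead-beaten, which should recover about as much as pipetting the spores straight in. That depends on the glue holding together, which this one does. I'll put loosely folded 3 × 1 cm pieces into bead tubes with 800 µL of lysis buffer, beat and purify. The evidence is slim, so I'll first check spiked film against suspension alone.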